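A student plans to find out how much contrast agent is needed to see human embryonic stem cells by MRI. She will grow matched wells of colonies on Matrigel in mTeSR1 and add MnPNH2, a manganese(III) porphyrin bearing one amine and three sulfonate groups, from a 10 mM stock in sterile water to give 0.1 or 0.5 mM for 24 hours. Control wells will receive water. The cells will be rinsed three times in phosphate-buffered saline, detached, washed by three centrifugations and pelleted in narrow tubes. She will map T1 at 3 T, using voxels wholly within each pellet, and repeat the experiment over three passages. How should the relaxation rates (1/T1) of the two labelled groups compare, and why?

Let's start with what sets the signal. The pellet's relaxation rate is its native rate plus the agent's effective relaxivity times the concentration retained. If we take a rough baseline of 0.6 per second and an intracellular relaxivity of 5 per mM per second, retaining just 0.1 mM nearly doubles the rate.

Could supply run out, or the response saturate? A 2 mL well holds 200 or 1,000 nmol of agent. A few million cells occupy roughly 5 µL, so even at 0.5 mM inside they remove only about 2.5 nmol. The fivefold difference in exposure therefore lasts all day. Uptake by pinocytosis and membrane association should keep rising with concentration. Binding sites may begin to fill, and confinement in endosomes can limit water access, but to erase the difference these effects would have to impose a ceiling already at 0.1 mM. Some flattening is much more likely. The washes remove free agent in minutes, whereas we expect a charged, internalised porphyrin to leave over hours or longer.

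We should also ask whether the higher dose kills the cells, since leaky cells could lose their label. Manganese(III) is held very tightly by the porphyrin, so this is far milder than 0.5 mM free manganese. The stock adds at most 5% water, lowering osmolality by a tolerable 15 to 20 mOsm/kg or so. To cancel a fivefold loading advantage, roughly four fifths of the pellet would have to lose its label. That is unlikely, especially as dead cells mostly detach and are rinsed away.

We should therefore expect the 0.5 mM pellets to have the higher 1/T1, and so the shorter T1, with both groups relaxing faster than controls because they retain paramagnetic manganese. The rates should differ by less than fivefold, since both include the same baseline and the increase above it may be less than proportional to dose.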